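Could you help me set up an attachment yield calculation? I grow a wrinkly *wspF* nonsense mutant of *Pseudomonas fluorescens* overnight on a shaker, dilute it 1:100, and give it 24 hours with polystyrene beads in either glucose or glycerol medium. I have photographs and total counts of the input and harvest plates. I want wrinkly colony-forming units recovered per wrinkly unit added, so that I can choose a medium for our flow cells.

Cultures like yours can turn substantially smooth within two days, even on beads, probably because mutants making less matrix grow faster. Allow for roughly 20–40% smooth colonies, though the evidence is narrow and your media may differ.

Rescore every photograph by colony type and calculate f = smooth / (smooth + wrinkly). Your yield is total bead CFU × (1 − harvest f), divided by total CFU added × (1 − input f). Totals alone mislead whenever those fractions differ. Compare media replicate by replicate, remembering that these yields describe wrinkly cells within a mixture.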